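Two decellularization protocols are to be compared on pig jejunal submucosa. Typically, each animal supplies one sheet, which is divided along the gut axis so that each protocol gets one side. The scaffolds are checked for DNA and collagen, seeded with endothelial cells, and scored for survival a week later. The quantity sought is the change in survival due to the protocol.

Separate each sheet's smooth and wrinkled regions, and randomize both protocols within each. This follows from writing survival as animal + region + protocol + noise. Opposite sides may be different regions, so subtracting them gives:

observed gap = protocol gap + region gap + noise.

Smooth tissue's advantage can be tens of percentage points, enough to flip the sign despite matching DNA, collagen and histology. Extra animals shrink only the noise. Subtracting within one animal and region cancels both unwanted terms, so average those differences across animals, region by region. As evidence is sparse, also compare regions under one protocol yourself.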